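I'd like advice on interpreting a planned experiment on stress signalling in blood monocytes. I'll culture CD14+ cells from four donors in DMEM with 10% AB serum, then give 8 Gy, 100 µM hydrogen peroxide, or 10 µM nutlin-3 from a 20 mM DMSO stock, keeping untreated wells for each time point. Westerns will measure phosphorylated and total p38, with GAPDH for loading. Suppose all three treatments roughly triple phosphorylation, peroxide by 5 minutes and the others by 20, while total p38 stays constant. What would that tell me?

Consider what a monocyte in your nutlin well encounters. The drug arrives with DMSO, which your untreated cells never see and which can disturb signalling at high concentrations. However, your 2,000-fold dilution leaves only 0.05%. Solvent stress is mainly a concern at levels roughly ten or more times higher, so it is very unlikely to triple p38 phosphorylation here. A matched vehicle well would document that cheaply.

The cell also experiences movement and cooling as its plate leaves the incubator, especially on the trip to the irradiator. Monocytes do respond to handling, but a small addition or gentle transfer in the same medium is unlikely to explain a threefold rise. Your time-matched wells cover changes during culture, and they will cover handling too if they make the same trip and are lysed just as quickly.

Once treated, the cell meets peroxide almost immediately, so a response at five minutes fits direct redox signalling to the kinases upstream of p38. Radiation produces radicals and DNA breaks at once, with signalling plausibly building over twenty minutes. Nutlin enters and binds MDM2 quickly, but twenty minutes leaves little time for p53 to accumulate and produce new proteins.

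I would read your result as genuine, rapid activation of existing p38 by all three treatments, with peroxide acting fastest. It would not establish a shared upstream pathway or show that nutlin acts through p53. To pursue that, compare nutlin-3a with its much less active enantiomer, nutlin-3b, which would test whether MDM2 binding is involved.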